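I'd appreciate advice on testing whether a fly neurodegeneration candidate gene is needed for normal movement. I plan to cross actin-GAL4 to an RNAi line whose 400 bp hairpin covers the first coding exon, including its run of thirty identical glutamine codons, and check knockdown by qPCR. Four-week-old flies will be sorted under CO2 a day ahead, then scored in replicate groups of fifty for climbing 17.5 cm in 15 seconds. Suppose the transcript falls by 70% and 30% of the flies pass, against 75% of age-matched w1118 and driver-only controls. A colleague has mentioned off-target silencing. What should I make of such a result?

My attention goes to those thirty identical glutamine codons. They make 90 bases of uninterrupted CAG or CAA repeat, and Dicer will cut that into siRNAs of about 21 bases, many consisting entirely of repeat. Roughly 19 matching bases can suffice for silencing, so another transcript needs only six or seven of the same triplets in a row. Such runs occur in many fly genes, especially for CAG, including transcriptional regulators important in neurons and muscle. With over a fifth of the hairpin being repeat and actin-GAL4 expressing it widely throughout development, I would expect real off-target silencing, quite capable of impairing climbing.

The qPCR shows that the intended transcript fell, but says nothing about the others. Neither w1118 nor driver-only flies express the hairpin, so they cannot separate these explanations. I also wonder about the CO2, but a day's recovery from brief anaesthesia, shared by all groups, is unlikely to produce a 45-point gap.

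I would read 30% against 75% as a real climbing defect in this cross that cannot yet be attributed to your gene. Your colleague's concern applies directly to this construct. I would switch to two non-overlapping, repeat-free hairpins, screened for 19-base matches elsewhere, and include hairpin-only controls. If they reproduce the defect at similar knockdown, ideally supported by a mutant or rescue with an RNAi-resistant transgene, you can conclude that the gene is needed for normal climbing.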